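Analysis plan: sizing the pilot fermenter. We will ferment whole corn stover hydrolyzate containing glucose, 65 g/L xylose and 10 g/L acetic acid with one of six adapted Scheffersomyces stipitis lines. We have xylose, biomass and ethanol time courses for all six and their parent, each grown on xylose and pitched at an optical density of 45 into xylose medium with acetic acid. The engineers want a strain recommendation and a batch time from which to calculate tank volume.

Every rate in hand comes from xylose-grown cells, whereas pilot cells will consume glucose first and then induce xylose metabolism under acid stress. Adaptation may have improved that switch, so these data could select the wrong line and undersize the tank. Evidence for such reversals is limited, and we will check before sizing.

1. We will grow all seven strains in parallel on 50 g/L glucose and 50 g/L xylose, harvest at matched stages with sugar remaining, and wash without sugar.
2. We will promptly pitch at the original density into 65 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.
3. We will calculate q = xylose concentration drop / (time × mean biomass concentration), from pitching to a common endpoint before any culture runs out.
4. We will rank each inoculum type against the corresponding parent culture. If rankings conflict, glucose-grown performance at 10 g/L acid decides the shortlist.

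Batch time will come from running those finalists in real hydrolyzate and measuring volumetric rates and ethanol yield, since fast uptake per cell can accompany poor growth.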